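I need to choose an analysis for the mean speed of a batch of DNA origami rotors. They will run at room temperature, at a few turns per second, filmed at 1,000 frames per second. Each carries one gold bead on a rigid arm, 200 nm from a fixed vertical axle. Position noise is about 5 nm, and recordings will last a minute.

My first thought is to keep the circular tracks and follow their angles. That means admitting cases by appearance, which distorts an average whenever some real cases look wrong and also behave differently. With small beads on F1-ATPase, demanding circles can discard most rotors and lower Vmax by about a fifth, despite a normal Km and fit. There, both selection and speed should come from directional spectra, since noisy angles lose turns.

But that requires rotors whose orbits are buried in noise. Every orbit here has a radius forty times the noise, so anything that revolves draws a ring and stays well clear of its center. I'll keep the circles, fit cumulative angle against time, and average the slopes.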